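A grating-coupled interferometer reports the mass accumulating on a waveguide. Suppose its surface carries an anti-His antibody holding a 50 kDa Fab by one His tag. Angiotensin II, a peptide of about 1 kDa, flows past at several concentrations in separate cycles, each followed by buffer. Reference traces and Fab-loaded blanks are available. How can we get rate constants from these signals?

The usual global 1:1 fit treats the blank-subtracted signal as bound peptide alone, which fails if binding also releases Fab. Blanks remove only the loss that occurs without antigen, leaving

R ∝ (peptide mass bound) − (extra Fab mass lost).

Here, shedding one Fab in a hundred cancels about half the saturating response. Suspect this when sagging or negative tails grow with concentration and the reference shows no binding.

While the loss term is small, dR/dt = ka × C × (Rmax − R) − kd × R. Integration gives R = Req × (1 − exp(−kobs × t)), where kobs = ka × C + kd. Therefore, fit association only before the downturn, and regress kobs on molar concentration C to obtain ka.

After injection, C is zero and bound peptide decays exponentially, but the missing Fab never returns. Hence, fit this phase separately to R = A × exp(−kd × t) + offset, with a free, possibly negative offset. It follows that KD = kd/ka.

The release mechanism remains unproven, and a constant offset only approximates ongoing loss. Curved residuals call for firmer attachment, such as biotin capture.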